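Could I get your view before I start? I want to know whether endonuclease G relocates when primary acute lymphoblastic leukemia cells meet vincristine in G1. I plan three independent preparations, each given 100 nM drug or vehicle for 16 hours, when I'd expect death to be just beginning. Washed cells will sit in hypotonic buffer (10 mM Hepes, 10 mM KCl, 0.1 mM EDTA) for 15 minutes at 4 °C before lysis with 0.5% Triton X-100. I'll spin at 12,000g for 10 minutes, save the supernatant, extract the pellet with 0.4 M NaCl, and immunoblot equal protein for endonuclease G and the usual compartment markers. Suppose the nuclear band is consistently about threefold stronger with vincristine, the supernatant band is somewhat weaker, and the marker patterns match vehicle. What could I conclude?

Let's ask what besides relocation could make the two pellets differ. Dying cells can be leaky or sticky, so we might lose nuclear protein or carry over cytoplasm and mitochondria unevenly. To explain a threefold increase, we would need roughly three times the carryover, or enough protein loss to badly distort equal loading. Either should shift the markers, assuming they include a mitochondrial one and a soluble nuclear one. They match, and death is only beginning, so this is unlikely.

Next, 0.5% Triton dissolves mitochondrial membranes. That keeps intact mitochondria largely out of our 12,000g pellet, but it also frees endonuclease G, which could bind chromatin at low salt without the markers following. Would that background cancel? Both samples release the enzyme into the same buffer with a similar large excess of chromatin. Treated nuclei would have to capture about three times as much, which is hard to expect before widespread chromatin breakdown. Binding after lysis more probably adds to both bands and shrinks the ratio.

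The detergent also means that our supernatant contains mitochondrial contents as well as cytosol. A modest fall there fits well, because moving a small share of a large pool can triple a faint nuclear band.

We can reasonably conclude that vincristine increases nucleus-associated endonuclease G about threefold by 16 hours, most likely through relocation early in the death response. The blot does not give the fraction that moved, resolve the release from mitochondria into cytosol, or show that the enzyme causes death. Immunofluorescence in fixed cells would confirm the location independently, but I would go ahead as planned.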